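Seeing hazy amyloid plaques in an Alzheimer's model mouse, you might decide that mice build looser plaques than patients. But plaques that look diffuse after paraformaldehyde and formic acid can look solid with another fixative. Possibly the mouse deposits are too weakly fixed to withstand the processing.

You could be fooled just as easily by Russian sturgeon sperm. Stain them with Diff-Quik and you might describe a species with plump sperm heads, when the procedure itself has swollen them. Nobody knows how. We can't claim a common mechanism, but both times we'd be crediting the animal with something done at the bench.

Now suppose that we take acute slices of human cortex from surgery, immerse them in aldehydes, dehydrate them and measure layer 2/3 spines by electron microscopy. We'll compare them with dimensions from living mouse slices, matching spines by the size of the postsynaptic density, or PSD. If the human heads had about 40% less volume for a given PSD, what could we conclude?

It's tempting to say that human synapses deliver their calcium into tighter compartments. But only the human tissue will have been through fixative and solvent, so its compact heads could be our hazy plaques or our plump sperm. Matching PSDs is no protection, because a protein scaffold may hold its size while the cytoplasm beside it contracts. We couldn't yet claim a species difference.

In mouse slices, this very processing can leave heads much smaller than high-pressure freezing does, without changing PSDs. That isn't seen in every lab, and in human tissue you should suspect it and test it. Split each specimen, high-pressure freeze and freeze-substitute one part, and measure some 300 profiles each way. Give heads and PSDs their own corrections, beginning with 1.22 for head diameter, 1.81 for head volume and 1 for PSDs, and see whether any species difference survives your fitted values.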